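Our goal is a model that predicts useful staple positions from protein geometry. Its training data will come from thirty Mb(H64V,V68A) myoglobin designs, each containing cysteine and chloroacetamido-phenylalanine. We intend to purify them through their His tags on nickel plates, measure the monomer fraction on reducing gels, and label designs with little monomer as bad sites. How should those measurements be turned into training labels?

Every label here would come from tagged, nickel-purified protein, a route that can give oligomers even at good myoglobin staple sites.

Consider a chain with a free cysteine and an unreacted electrophile. It can close on itself, stay open, or join another chain. Call the amounts of protein in these states S, U and L. A reducing gel gives the total monomer fraction:

f = (S + U) / (S + U + L).

Two things follow. First, f counts open chains as successes, so closure needs its own measurement, the 36 Da loss in the mass spectrum. Second, L depends on the preparation as well as the site. That dependence is unexplained and known only qualitatively, so no correction factor exists. One low value of f therefore cannot establish bad geometry.

To separate the two, hold the site fixed and change the route. Myoglobin purifies readily untagged, by cation exchange at pH 6.0 with a salt gradient. Build the training set that way, and assign labels from monomer content, closure, stability and activity together.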